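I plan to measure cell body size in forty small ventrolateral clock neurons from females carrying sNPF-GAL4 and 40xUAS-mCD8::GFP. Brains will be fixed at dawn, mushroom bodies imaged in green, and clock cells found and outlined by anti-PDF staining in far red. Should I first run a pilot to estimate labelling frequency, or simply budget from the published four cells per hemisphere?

**Best answer:** Taking a yield from an anatomical map can go wrong when a genetic tool has to reveal the cells, because it may reach only a few. This driver is an example: it shows about none of these neurons in females and under 0.5 per hemisphere in males, despite their sNPF content.

That shortfall matters only if finding a cell depends on GAL4. You are using an antibody against native PDF, the standard marker for these neurons, so they will be visible whether green or not. Budget from the published number. Forty cells require five intact brains, plus your usual allowance for dissection damage.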